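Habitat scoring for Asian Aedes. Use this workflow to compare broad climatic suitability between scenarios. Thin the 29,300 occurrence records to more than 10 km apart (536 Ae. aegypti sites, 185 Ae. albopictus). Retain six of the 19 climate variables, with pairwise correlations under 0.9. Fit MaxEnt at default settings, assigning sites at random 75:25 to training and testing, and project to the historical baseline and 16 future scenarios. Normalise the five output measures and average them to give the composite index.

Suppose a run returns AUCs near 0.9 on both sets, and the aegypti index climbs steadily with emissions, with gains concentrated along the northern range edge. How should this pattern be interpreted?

MaxEnt is best suited to presence records that are reasonably independent and that sample the climates a species can occupy, so I would first ask whether yours could let it memorise one training set. Thinning has removed the densest duplication, and roughly 400 aegypti and 140 albopictus training sites are adequate for six predictors. Serious overfitting would show as a training AUC well above the test value, which you don't have. A random split can flatter both because neighbouring sites share climates, but an accident of the split is unlikely to generate a coherent northern gain ordered by emissions.

The method also assumes that climate limits the range, as it often does for long-established wild species. Aegypti is introduced, moves with people and shelters in buildings and water containers, so it meets that assumption imperfectly. This matters for local predictions and for extrapolation into unprecedented tropical heat. Its northern limit, however, is strongly constrained by winter cold, and warming there mostly produces conditions already represented further south. Your gains fall where the model has a sound biological basis.

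Finally, a composite can rise because its components register movement, even without improvement. That would change the reading if the maps showed northern gains offset by comparable losses elsewhere. You describe gains at the cold edge of a warm-adapted species, so expansion and a rising index most likely point the same way, as the suitability component you already have should confirm.

I would interpret the pattern as increasing broad climatic suitability for Ae. aegypti under higher emissions, mainly through relaxation of cold limits along its northern margin. The AUCs indicate good discrimination with little sign of overfitting. Treat the index as a relative comparison of scenarios and the northern gains as potential habitat worth surveillance, since abundance and actual establishment also depend on people and breeding sites.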